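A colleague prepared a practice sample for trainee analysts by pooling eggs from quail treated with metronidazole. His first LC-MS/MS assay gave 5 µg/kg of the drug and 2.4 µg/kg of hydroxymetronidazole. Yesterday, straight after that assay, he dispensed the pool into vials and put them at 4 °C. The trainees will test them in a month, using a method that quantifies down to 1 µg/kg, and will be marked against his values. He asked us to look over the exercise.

The vials should move to −20 °C today, or competent trainees may fail. In hens' eggs, both residues survive a month frozen, but most of each is lost over a month of refrigeration. Deuterated standards added during extraction will not make up the difference. Because freezing keeps only what remains, he should also reassay the pool before assigning target values.

If the vials must stay refrigerated, the planning estimates are 5 × 0.40 = 2 µg/kg for metronidazole and 2.4 × 0.25 = 0.6 µg/kg for the metabolite. The latter is below the quantification limit. He would need a more sensitive preparation, such as solid-phase extraction with concentration, and validated matrix-matched calibration from about 0.2 to 8 µg/kg. Targets would have to be measured on the day of the exercise.

These multipliers have little evidence behind them and may not hold for quail. Whichever storage he uses, he should test replicate vials against fresh standards after two weeks and divide by the initial values to see how much is retained. Storage time and temperature belong on every result sheet.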